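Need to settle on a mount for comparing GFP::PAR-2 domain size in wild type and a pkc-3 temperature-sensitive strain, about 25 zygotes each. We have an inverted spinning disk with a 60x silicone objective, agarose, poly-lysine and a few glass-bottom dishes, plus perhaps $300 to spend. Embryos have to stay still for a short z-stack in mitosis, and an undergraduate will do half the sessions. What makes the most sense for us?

I'd use a coverslip sandwich with 20 µm polystyrene beads as spacers. It holds zygotes still, and because the beads set the gap, you and your undergraduate will compress them equally. One bottle should fit your budget.

Dissect in about 8 µl of egg buffer containing roughly 100 beads on a #1.5 coverslip, lower an 18 mm coverslip on top, wick off the excess and seal with VALAP or Vaseline. In both strains, use only embryos whose maternal pronucleus had already begun migrating when the coverslip went on. Meiotic embryos are fragile, and squeezing a weakened mutant while it establishes polarity may add variability. That is uncertain for pkc-3, but the precaution is cheap. At nuclear envelope breakdown, take five to seven planes 1 µm apart around the midplane, and report the PAR-2 domain as a fraction of the perimeter.

The mount squeezes embryos slightly, which could still affect the mutant more, so check five or so per strain uncompressed in your dishes, coated with 0.1% poly-lysine. If the phenotype differs, use dishes throughout and accept the occasional tilted embryo. Pads of 2% agarose are fine for practice, but their compression varies more between people.

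Temperature may matter more than the mount, so spend the remaining money on a fine thermocouple to measure it at the sample. Shift the mothers before dissecting, since the embryos will polarize inside them, and keep the time since the temperature shift constant. Have each person image both strains in every session so that operator differences can't pass for a phenotype.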